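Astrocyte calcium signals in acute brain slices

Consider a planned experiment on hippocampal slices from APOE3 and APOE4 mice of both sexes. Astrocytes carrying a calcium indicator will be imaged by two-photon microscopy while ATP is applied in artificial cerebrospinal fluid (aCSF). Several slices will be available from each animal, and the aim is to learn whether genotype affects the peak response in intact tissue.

Recording only in aCSF risks missing a genotype effect. In a pair of immortalized mouse astrocyte lines, minutes without serum raise APOE3 peaks to APOE4 levels and abolish a difference of about 2.5-fold. That bath effect has not been established in slices, so the work begins with a comparison of baths.

Divide each animal's slices between ordinary aCSF and aCSF with 10% fetal bovine serum, covering both genotypes across three preparations. Allow longer than the five minutes used for cultures, so that the tissue can equilibrate. Deliver ATP in the matching solution, measure the peak rise above baseline, and check that the indicator is not saturated.

Analyze males and females separately. In serum-supplemented hippocampal slices, APOE4 astrocytes respond more strongly to ATP than APOE3 astrocytes in males but not in females, so pooling would blur the effect.

If adding serum changes the genotype gap, report both baths, because it is not known which is closer to the living brain. If the gap is unchanged and the indicator is unsaturated, proceed in ordinary aCSF.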